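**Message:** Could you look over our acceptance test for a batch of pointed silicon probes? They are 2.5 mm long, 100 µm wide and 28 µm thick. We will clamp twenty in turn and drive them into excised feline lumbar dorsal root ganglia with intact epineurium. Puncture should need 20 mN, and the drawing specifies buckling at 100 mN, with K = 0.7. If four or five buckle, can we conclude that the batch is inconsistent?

**Reply:** Your test assumes that every probe gets the same support at its tip, although that support comes from a fresh contact with a domed, yielding object. Buckling depends on how the ends are held as well as on the part itself. If the hold varies, identical parts behave as though some were defective.

The drawing's 100 mN applies when the ganglion pins the point. If the point skates or the ganglion turns, a flawless probe can give way at about 12 mN. Occasional failures do occur in this tissue with a fivefold pinned margin, probably for that reason. You could reject a good batch and meet the same trouble in its replacement.

Judge manufacturing consistency by measuring the dimensions, and revise the drawing around K = 2, the fixed-free condition. Compromising on K = 1 won't do, because designs that pass it still buckle. Before any margin, you need about eight times the bending stiffness that pinning suggests, which moves the minimum thickness for 20 mN from roughly 16 to 33 µm. Measure puncture force at the new section with shanks too stiff to buckle, recalculate, and then add an allowance for scatter and tolerance. If that makes the probe too damaging, keep the present section and reduce its unsupported length to 1.3 mm, for a fixed-free load of about 45 mN.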